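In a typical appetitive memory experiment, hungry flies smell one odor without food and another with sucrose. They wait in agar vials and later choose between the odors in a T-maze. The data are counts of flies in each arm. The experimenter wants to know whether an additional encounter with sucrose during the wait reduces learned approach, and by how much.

Let R flies choose the rewarded odor and U the other. Then PI = (R − U)/(R + U). Averaging two reciprocally trained sets cancels odor bias and gives one replicate.

A control score reflects learning, forgetting and handling. An identically handled sucrose group adds the sugar's effect, so the loss is D = PI(control) − PI(sucrose).

However, D depends on where the sugar is encountered. It is positive in unscented housing-type agar vials, but near zero in maze tubes or with a novel odor present. Simply repeating the maze's sugar step therefore leaves essentially nothing to measure. D remains positive when both training and exposure occur in vials, so context mismatch cannot be the deciding variable.

The procedure follows. Three hours after training, give five minutes in housing-type vials lined with dried sucrose paper or plain paper, adding no odor. Restore sugar-free housing, test at six hours, and estimate D from at least ten replicates per condition.

The vial dependence is unexplained and rests on one laboratory's evidence, so validate other containers against housing vials.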